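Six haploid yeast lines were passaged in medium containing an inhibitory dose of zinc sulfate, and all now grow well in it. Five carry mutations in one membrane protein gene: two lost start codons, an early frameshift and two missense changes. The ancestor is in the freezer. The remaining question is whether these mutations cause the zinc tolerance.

Such data arise because selection keeps whichever changes improve growth in zinc, whether they abolish, reduce or alter function. Even a lost start or frameshift might leave some activity. Recurrence therefore implicates the gene without showing that its absence helps. Deletions often mimic such alleles, but one could be zinc sensitive while matching them on other metals and reporters.

It follows that you should rebuild the exact changes, including a missense and an apparent null, at the ancestor's native locus. Spot them beside the ancestor and evolved clones on the selecting medium and unstressed medium. Matching the evolved clone establishes sufficiency, whatever a deletion does.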